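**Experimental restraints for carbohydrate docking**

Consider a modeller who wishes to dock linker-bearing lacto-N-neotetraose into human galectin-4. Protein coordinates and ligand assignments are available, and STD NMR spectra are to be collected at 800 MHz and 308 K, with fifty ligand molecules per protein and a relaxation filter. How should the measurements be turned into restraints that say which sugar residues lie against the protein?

Most people would first normalize to the strongest STD, pull high-scoring protons toward the protein and leave silent ones facing solvent. Here that imposes an unsupported restraint. Galectin-4 broadens the internal galactose so much that its STD cannot be measured, while the terminal galactose responds very strongly. Docking would reject poses that bury the internal residue, with no evidence against them.

Before writing restraints, overlay unfiltered 1D proton spectra of the free ligand and the STD mixture, holding buffer, temperature and field constant. Marked broadening or loss of particular signals on adding protein discredits the entire percentage map.

A practical alternative is a qualitative one. Record protons with clear STD in one class and selectively broadened protons, which are probably involved in binding, in another. Signals broad even without protein remain undetermined.

This points to participation by both galactoses, although the broadening might arise from a minor complex alone. Therefore drop the percentage weights, apply no solvent-facing restraint to the internal galactose, and retain poses that engage either residue.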